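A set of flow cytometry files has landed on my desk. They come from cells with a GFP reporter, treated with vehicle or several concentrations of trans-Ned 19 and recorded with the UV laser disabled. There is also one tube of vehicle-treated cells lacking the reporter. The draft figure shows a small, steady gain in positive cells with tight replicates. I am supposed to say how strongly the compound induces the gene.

What would a negative cell look like at the top dose? Nothing in these files tells me. Trans-Ned 19 fluoresces, and disabling the UV laser does not guarantee that it stays out of the GFP channel. Loaded cells could be crossing the vehicle gate without making GFP. That would also give a steady gain and tight replicates, so I have to call the figure unresolved.

I need a repeat that includes reporter-free cells at every concentration, stimulated, incubated, washed and recorded like the rest. I will take each control's 99.5th percentile as the gate for that concentration alone. For brightness, I will subtract its median from the corresponding reporter value in linear units.

I cannot borrow a correction factor, since the evidence is from a single laboratory and supplies none. I can measure f, the fraction of treated negatives above the vehicle gate, and see whether (observed − f)/(1 − f) approximates my new percentages, assuming real positives exceed that gate. Induction may still be there underneath. If so, I will ask for an independent assay and a second antagonist.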